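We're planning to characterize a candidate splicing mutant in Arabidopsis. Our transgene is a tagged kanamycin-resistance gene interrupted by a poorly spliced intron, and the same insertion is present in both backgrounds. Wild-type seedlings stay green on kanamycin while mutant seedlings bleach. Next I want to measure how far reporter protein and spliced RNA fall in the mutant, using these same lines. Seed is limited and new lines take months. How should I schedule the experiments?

Schedule a small trial blot before committing your seed. In fission yeast, a weak splicing reporter can give an excellent growth contrast while producing so little, even in wild type, that the protein difference is hard to see. That has not been established for plant transgenes, but it is a good reason to find out early what your lines can show.

1. Grow a small batch of each genotype without kanamycin and harvest at the same stage, so that you are comparing healthy tissue.

2. Obtain extract from wild-type material expressing an efficiently spliced version with the same tag. Transient expression can supply this detection control while saving months.

3. Run serial dilutions of that extract beside equal amounts of protein from your two lines. The dilutions show whether detection works and how far down it reaches. If your lines give faint bands, repeat with more protein.

4. Decide from this blot. A clear wild-type band and a weaker mutant band mean that your existing lines will do. Clear, equal bands mean that you should seek another reason for the bleaching. If both stay faint while the control is readily detected, the blot cannot tell you the size of the defect.

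5. In that last case, try a reporter of intermediate strength first. Build a few intron variants graded from efficient to weak, for example by varying the distance from branchpoint to 3′ splice site, and measure their output in both genotypes. Cross each insertion into the mutant so that its position stays constant.

6. Choose the variant that gives a clear wild-type band and a distinct drop in the mutant. Do not reject it because both genotypes stay green on kanamycin.

Keep your original lines for the seedling photographs. Then spend the remaining seed on replicated blots with whichever reporter gives the clear protein comparison, and start RT–PCR with that same material.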